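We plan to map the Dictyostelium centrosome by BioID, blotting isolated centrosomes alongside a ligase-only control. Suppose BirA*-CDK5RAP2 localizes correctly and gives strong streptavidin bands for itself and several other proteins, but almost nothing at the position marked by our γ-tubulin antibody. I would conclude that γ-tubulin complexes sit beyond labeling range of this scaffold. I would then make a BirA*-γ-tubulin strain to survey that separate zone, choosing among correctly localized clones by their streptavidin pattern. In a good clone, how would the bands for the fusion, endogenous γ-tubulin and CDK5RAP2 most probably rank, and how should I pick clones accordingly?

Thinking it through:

Does a missing band mean distance? The ligase clearly works, and the scaffold localizes correctly. The antibody shows that γ-tubulin is present in the preparation. But CDK5RAP2 family proteins recruit γ-tubulin complexes, so a separate zone is not my first guess. A long scaffold could hold its tag beyond the roughly ten nanometer labeling range. Still, band strength also depends on how many lysines are exposed.

How do the targets compare? γ-Tubulin is a compact protein of about 50 kilodaltons, with perhaps a couple of dozen lysines. Much of its surface contacts complex partners, neighboring γ-tubulins and the microtubule end. Only a few sites may be available. CDK5RAP2 is several times larger and rich in coiled coil, with probably a hundred or more lysines, many exposed. A tenfold difference in labeling per molecule seems plausible at equal distance. So γ-tubulin may be close by and simply accept little biotin.

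What happens when I move the ligase onto it? Endogenous γ-tubulin remains a poor target. The fusion gains sites on BirA* and its linker, so I expect some self-labeling near 85 to 90 kilodaltons. But those few sites can fill up, while the enzyme keeps labeling nearby scaffolds for hours. The usual expectation that the bait gives the brightest band may therefore fail.

My predicted order is CDK5RAP2 strongest, the fusion weaker, and endogenous γ-tubulin faint or absent. I am fairly confident about last place, and less sure of the top two.

I would pick correctly localized clones with modest, full-length fusion expression on the γ-tubulin antibody blot and reproducible labeling of other centrosomal bands above the ligase-only control. Do not reject one for weak self-labeling, since selecting a bright fusion band may favor overexpression. Strong CDK5RAP2 labeling would mark a useful clone and argue against the separate zone.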